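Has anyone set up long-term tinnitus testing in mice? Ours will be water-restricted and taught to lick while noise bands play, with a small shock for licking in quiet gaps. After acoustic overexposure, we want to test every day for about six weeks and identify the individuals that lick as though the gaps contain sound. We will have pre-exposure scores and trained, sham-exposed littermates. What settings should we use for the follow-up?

Keep the final training shock schedule throughout follow-up, and give your sham littermates the same rules on the same days.

People often switch to shock-free testing so that punishment won't erase the signal. Yet many noise-exposed rats keep their tinnitus-like licking through seven weeks of daily mild, capped, intermittent shock, while shams remain suppressed. With no shock and sessions a week or more apart, even sham rats exceed their baseline cutoff, although that rests on few animals. Daily testing without shock hasn't been established.

Find the lowest current that breaks each mouse's spout contact, rather than copying rat currents. The rat schedule shocks at most half of silent licks, with a limit of ten per session. Its cutoff is an average of one lick per silent trial, scored by preceding band and confirmed over four baseline sessions.

These patterns come from adult male rats exposed awake in both ears, so let your sham mice check the transfer. If they stay within the baseline cutoff, use it once behavior stabilizes. If they exceed it, judge exposed mice against the time-matched sham range.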